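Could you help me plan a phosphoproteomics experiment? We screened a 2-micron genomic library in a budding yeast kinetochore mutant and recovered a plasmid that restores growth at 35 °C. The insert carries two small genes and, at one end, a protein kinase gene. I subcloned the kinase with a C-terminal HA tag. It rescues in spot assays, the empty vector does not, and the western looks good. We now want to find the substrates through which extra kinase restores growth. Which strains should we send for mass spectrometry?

Before choosing strains, find out whether the normal kinase rescues. If the insert ends inside its gene, translation runs into the vector and adds a foreign tail. Your HA tag is also a tail, so both plasmids could work because the protein's end is altered. Neither the empty vector nor the western can reveal this, and an early stop codon would not either. You could end up mapping the substrates of a mutant.

1. Sequence both insert–vector junctions and look for the native start and stop codons. If the frame enters the vector, translate to the first stop and record the residues lost and gained. Even a nearly complete gene counts as a mutant allele.

2. Clone the full-length, untagged gene from wild-type genomic DNA into the same vector, with its own promoter and 3′ UTR. This construct matters most.

3. Spot it beside the library plasmid, HA construct and empty vector on the same plates, since medium can affect suppression. Comparable rescue supports ordinary dosage suppression.

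4. If it fails, keep the candidate. Rebuild the exact library variant, and also test the full-length kinase with an unrelated tail, keeping promoter and 3′ UTR identical.

5. If both rescue, an altered end is needed, but no particular tail. If only the library variant rescues, test its truncation and extension separately. If the rebuilt variant fails, revisit the two small genes and any regulatory sequences missing from the insert.

6. Put known inactivating substitutions into a suppressing construct and the original plasmid. Lost rescue with preserved protein levels shows that catalysis is required.

Then submit strains carrying the verified suppressor, its inactive counterpart and empty vector. If only altered kinase rescues, add the untagged wild type and name the exact suppressing allele in your report. Evidence for such effects is limited, and their frequency and mechanism are unknown, so let step 3 decide.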